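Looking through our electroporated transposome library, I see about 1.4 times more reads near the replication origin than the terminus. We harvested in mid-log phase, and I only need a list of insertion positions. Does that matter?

No, that's expected and fine for listing insertion positions. Mid-log cells are partway through replicating their chromosomes, so they carry more copies of DNA near the origin, and 1.4-fold is an ordinary gradient. It changes the read counts without moving the insertions.

The only small catch is that a strict read cutoff will drop slightly more rare insertions near the terminus. Keep the threshold modest, say two or three uniquely mapped reads with a proper transposon junction, and go ahead with your list. If it's Tn5 and you sequenced both ends, merge junctions offset by the 9 bp target duplication so that you don't count an insertion twice.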